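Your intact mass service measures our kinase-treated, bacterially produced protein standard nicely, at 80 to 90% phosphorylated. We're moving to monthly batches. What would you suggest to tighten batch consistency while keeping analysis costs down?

I'd make one large substrate prep and buy one kinase lot, then freeze both in single-use aliquots. Fix the concentrations, temperature and time, use fresh ATP, and run one time course so you can stop well onto the plateau, where small variations matter least. Remove the kinase afterwards. If the standard freezes well, one quarterly batch dispensed monthly is cheaper still.

For analysis, screen each batch on a Phos-tag gel beside a retained reference, and submit one desalted sample for intact mass, always in the same buffer. Include an untreated sample once per substrate prep, since E. coli can add phosphate of its own, which would count towards your percentage. Set acceptance limits from your first five or so batches, and reserve peptide mapping for initial site confirmation and process changes. If you need tighter than 80 to 90%, anion exchange can often remove the unphosphorylated fraction.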